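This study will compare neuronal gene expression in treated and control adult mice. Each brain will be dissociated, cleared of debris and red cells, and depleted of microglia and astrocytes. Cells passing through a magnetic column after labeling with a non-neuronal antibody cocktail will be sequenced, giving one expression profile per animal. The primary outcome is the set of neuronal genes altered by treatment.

**Purity.** Marker testing will precede sequencing. The cocktail is capable of at least 90% purity, but residual endothelium or oligodendrocytes could make a direct comparison mistake cell composition for regulation. Pilot RT-qPCR will cover neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5), glia (Olig2, Aif1, Gfap) and pericytes (Kcnj8, Rgs5).

**Corrective steps.** Where endothelium persists, 10 µL of CD31 MicroBeads will accompany the 20 µL of anti-biotin beads for 12 minutes at 2–8°C. Where oligodendrocytes persist, anti-O4 depletion will be tried before cocktail labeling.

**Local validation.** Because findings elsewhere are mixed, each addition will be evaluated in a divided suspension. CD31 beads will be adopted if Ct(Cldn5) − Ct(Map2) increases with acceptable neuronal recovery.

**Libraries.** Cells and RNA will be quantified, since yields extend from tens of thousands of cells to several hundred thousand or more. If RNA is below approximately 100 ng, all samples will undergo low-input 3′-end sequencing with unique molecular identifiers.

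**Interpretation.** We will not assume that all neuronal subtypes or rare transcripts are represented.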